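When two routes reach one endpoint, damage to either looks smaller than it is. A mildly uncoordinated mouse can crawl along a beam about as quickly as a healthy one walks. The stopwatch records only arrival, so the substitute gait hides the deficit until someone scores how the animal crossed.

Likewise, lamins, the proteins lining the nucleus, stay in place both by assembling into a mesh and through a lipid anchor. A mutant that assembles badly can look properly positioned until its anchor is removed too.

Exercise.

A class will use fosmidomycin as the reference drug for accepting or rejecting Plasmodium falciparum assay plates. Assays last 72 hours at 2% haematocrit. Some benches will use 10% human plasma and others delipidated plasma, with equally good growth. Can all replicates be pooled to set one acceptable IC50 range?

Solution. Growth, like arrival or position, doesn't reveal which route sustained it, and these media may support a substitute unequally. Fosmidomycin blocks isoprenoid synthesis, but the parasite's equivalent of crawling or anchoring is to salvage external prenols. Pooling would mistake that protection for scatter and let faulty plates pass.

Even 10% plasma supplies enough lipid, probably geranylgeraniol, that delipidation lowers the IC50 roughly threefold. Set a separate range for each medium, using portions of one donor's plasma, and centre the delipidated dilutions on one third of the whole-plasma IC50. Label neither range salvage-free, and don't expect lipid-rich albumin to provide such a baseline either.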